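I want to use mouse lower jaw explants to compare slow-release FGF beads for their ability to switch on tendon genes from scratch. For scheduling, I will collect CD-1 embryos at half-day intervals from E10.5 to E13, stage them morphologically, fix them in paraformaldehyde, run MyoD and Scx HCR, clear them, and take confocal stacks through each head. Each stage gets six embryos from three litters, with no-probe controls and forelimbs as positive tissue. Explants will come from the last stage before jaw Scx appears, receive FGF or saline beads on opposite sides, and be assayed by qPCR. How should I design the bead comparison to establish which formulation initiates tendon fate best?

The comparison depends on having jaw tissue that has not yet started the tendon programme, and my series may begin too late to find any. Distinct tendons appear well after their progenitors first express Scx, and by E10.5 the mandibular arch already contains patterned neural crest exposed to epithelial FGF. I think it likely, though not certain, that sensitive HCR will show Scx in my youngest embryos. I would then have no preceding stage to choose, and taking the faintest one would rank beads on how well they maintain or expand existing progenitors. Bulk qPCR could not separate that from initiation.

A blank jaw would need checking too. Would my controls look any different if Scx were present there but too faint to detect? They would not. Forelimbs show that the probes work in forelimbs, no-probe samples measure background, and clearing improves imaging without ensuring that probes reached dense jaw mesenchyme. The first expression is likely to be weak, so whole mounts could date onset late and give me explants that have already started.

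I will therefore date onset by HCR on serial fresh-frozen sections through the jaw, including the stages that look blank in whole mount. I will work backwards, before E10.5 if necessary, until several embryos show nothing above no-probe sections. Explants will come from that stage. With equal FGF loads, I will culture bead-treated and saline halves separately and rank formulations by their paired Scx difference on qPCR. If no workable stage is negative, I will report enhancement of tendon gene expression and leave initiation unclaimed.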